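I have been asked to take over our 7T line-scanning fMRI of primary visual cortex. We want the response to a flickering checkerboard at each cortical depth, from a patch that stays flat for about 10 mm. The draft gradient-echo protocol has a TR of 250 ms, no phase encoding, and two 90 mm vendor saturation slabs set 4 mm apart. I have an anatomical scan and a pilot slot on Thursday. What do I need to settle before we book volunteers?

Each depth sample sums everything the slabs leave unsaturated across the slice. Their edges blur over roughly thickness divided by time-bandwidth product, so my line could be several times wider than drawn. Some set-ups give 7–9 mm at a +4 mm gap, while others need overlap to get there. I must measure ours.

On Thursday I will acquire phase-encoded images with functional timing, including an unsaturated reference. With slab centres at ±(90 + G)/2 mm, I will start at gap G = +5 mm and step down, going negative only while enough centre signal survives.

From about ten averaged cross-line profiles, I need the full width at half maximum (FWHM), retained centre signal and leakage (outside signal over total). I will calculate leakage against both the FWHM and the intended 4 mm.

Then I will fix the narrowest setting with adequate temporal SNR, report its measured width and recheck it every session. Our patch should tolerate a realistic 6–9 mm. Forcing 4 mm would saturate the line itself, so that would call for custom sharp inner bands plus thick outer ones.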